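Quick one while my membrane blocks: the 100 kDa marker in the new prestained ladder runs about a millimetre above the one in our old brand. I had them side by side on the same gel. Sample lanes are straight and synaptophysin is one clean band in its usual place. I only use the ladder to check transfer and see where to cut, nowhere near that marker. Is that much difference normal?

Yes, that's normal. The dyes attached to prestained markers change how they migrate, and manufacturers use different proteins and dyes, so two bands labelled 100 kDa often sit a millimetre or so apart. The labelled sizes are only approximate.

With straight lanes and one clean synaptophysin band in its usual place, there's nothing to fix, and the new ladder is fine for checking transfer and guiding your cuts. Carry on with your primary once blocking is done.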